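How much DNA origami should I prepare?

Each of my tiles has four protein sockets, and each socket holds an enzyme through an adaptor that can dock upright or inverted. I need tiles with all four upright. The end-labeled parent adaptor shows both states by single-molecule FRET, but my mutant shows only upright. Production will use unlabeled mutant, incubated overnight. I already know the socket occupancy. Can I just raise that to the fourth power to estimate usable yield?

**Best answer:** You also need the inverted fraction f of the unlabeled adaptor. For independent, equivalent sockets with occupancy q, usable yield is [q(1−f)]^4. Your calculation assumes f is zero. If it were one half, you would get a sixteenth of what you expected.

Your histogram cannot exclude that. An end label can destabilize the inverted state alone, sparing enough to see in the parent but making a weak mutant appear fully blocked. Without dye, f could be anywhere from about zero to nearly the parent's value, even if that is a majority. Good occupancy does not reveal direction.

Here is how to obtain f.

1. Inspect models of both docked states with dyes attached. Choose label positions away from either interface and the mutation.
2. Find a dye-independent way to distinguish the states. If they differ mechanically, pull on adaptor and socket through defined attachment points, counting only events with a known marker domain unfolding on each side.
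3. Sort events by their full traces, because losing a stabilizing domain can make the strong state break at low force. Verify that changing speed preserves the proportions and that opposing mutations push them in opposite directions.
4. Compare the parent's proportions with its FRET histogram. An undersized inverted peak is a warning.
5. Most importantly, run the mutant with and without dyes in that assay, preferably with both parent forms. The dye's effect on the parent need not carry over to the mutant.
6. Calculate f/(1−f) for each sample. The ratio of labeled to unlabeled odds isolates dye bias, while unlabeled mutant over unlabeled parent isolates the mutation.
7. Use the unlabeled mutant's f, and try a different dye position as a cross-check.

Short contacts may give different proportions from overnight assembly, so check whether f changes with contact time. Then divide the number of usable tiles you need by [q(1−f)]^4 to size your batch.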